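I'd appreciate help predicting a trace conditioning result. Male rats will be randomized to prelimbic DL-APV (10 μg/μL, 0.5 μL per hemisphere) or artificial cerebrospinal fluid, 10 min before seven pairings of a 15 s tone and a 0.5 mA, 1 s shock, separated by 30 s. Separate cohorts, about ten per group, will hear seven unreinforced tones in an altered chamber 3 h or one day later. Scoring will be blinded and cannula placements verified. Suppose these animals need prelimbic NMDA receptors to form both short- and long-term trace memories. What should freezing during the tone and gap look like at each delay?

Let's follow one rat from the infusion onwards. During the ten-minute wait, APV spreads locally and occupies NMDA receptors. He then hears a tone, waits 30 seconds and receives a shock, seven times over. On our assumption, this is when prelimbic cortex must help link the two events. Could the block wear off too soon? It would have to fade within a session lasting perhaps a few tens of minutes. We have given 5 μg per side, a substantial local dose, so training should be covered.

Next he waits in his cage while the drug clears. At three hours a little could remain and affect retrieval, but that would most likely deepen a deficit we already expect. By one day he should be effectively drug-free, and recovering his receptors cannot restore an association he encoded poorly. That makes the later group our cleaner evidence about memory formation.

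Finally, he enters the altered chamber and hears seven tones without shock. He will begin to extinguish, so control freezing may fall and narrow the difference on later trials. To erase the effect, extinction would need to be almost immediate, which is unlikely after seven pairings. Separate cohorts also mean that the early test cannot weaken the next day's memory.

So we expect both groups to freeze little before the first tone. Controls should then freeze clearly during the tone and continue through the 30-second gap, possibly more strongly as the expected shock approaches. APV rats should freeze less in both periods, at both three hours and one day, with the clearest separation on the first few trials. Some freezing will probably remain, because the block is local and other fear circuits still work. We should see impairment already at three hours, with no recovery the next day.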